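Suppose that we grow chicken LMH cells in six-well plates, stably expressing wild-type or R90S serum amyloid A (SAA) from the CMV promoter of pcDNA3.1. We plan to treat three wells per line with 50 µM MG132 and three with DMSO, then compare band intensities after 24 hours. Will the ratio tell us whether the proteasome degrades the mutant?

A band reflects both supply and removal. Let P be cellular protein, m its mRNA, s translation per transcript and k the combined rate constant for degradation and secretion. Then dP/dt = sm − kP, and at steady state P = sm/k.

Using primes for treated cells gives P′/P = (m′/m)(s′/s)(k/k′).

The usual reading sets the first two factors to one. Here that fails: this treatment lowers both SAA transcripts, for reasons still unresolved, and the mutant protein falls severalfold in lysate and over tenfold in medium.

Suppose that s stays fixed. One-eighth the mRNA with halved removal gives 1/8 × 2 = 1/4. One-quarter the mRNA with unchanged removal also gives 1/4. Identical bands can therefore conceal opposite answers.

So measure m′/m for every blotted condition, using RT-qPCR on DNase-treated RNA against DMSO wells. Dividing by it won't rescue the blot, since constant translation and steady state are only assumptions. If the mRNA falls, set the band ratio aside and measure removal directly with a short chase, sampling cells and medium.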